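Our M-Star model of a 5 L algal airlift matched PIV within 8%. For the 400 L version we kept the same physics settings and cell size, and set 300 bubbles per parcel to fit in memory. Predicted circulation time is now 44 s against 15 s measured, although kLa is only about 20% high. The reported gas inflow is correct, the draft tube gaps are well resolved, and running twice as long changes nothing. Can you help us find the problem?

My best bet is the 300 bubbles per parcel combined with M-Star's third-law coupling exponent, n. A parcel of N bubbles exerts N^n times one bubble's force on the liquid, so at the usual default of 0.5, your 300 push like 17. If the 5 L model tracked single bubbles, the setting had no effect there. kLa can still look reasonable because every bubble's area is counted, and slower circulation raises it by retaining gas longer.

Check the exponent, set it to 1 and rerun. The upward force on the liquid should then roughly equal the total bubble buoyancy. Any remaining shortfall is worth sending to M-Star support. Watch for an unstable free surface or local gas fractions above one. If necessary, try 0.9, though that transmits only about 57% of the force at your parcel size.

Then run 100 and 30 per parcel, on a larger GPU if necessary, looking for circulation time and kLa to change by less than about 5%. Large parcels can leave kLa somewhat low at full coupling. If neither fits, try 600 to gauge the sensitivity. Recover memory by coarsening the grid as far as the gaps allow, or split the run across GPUs. Failing that, use a two-fluid model.

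If circulation is still slow, compare riser and downcomer holdup with manometer readings. The bubble size inherited from the 5 L model may be too small for the larger sparger, carrying excess gas into the downcomer, which would both slow the loop and raise kLa. Photograph the real bubbles and use that size. Finally, confirm that both circulation times are defined alike, ideally by simulating your tracer test.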